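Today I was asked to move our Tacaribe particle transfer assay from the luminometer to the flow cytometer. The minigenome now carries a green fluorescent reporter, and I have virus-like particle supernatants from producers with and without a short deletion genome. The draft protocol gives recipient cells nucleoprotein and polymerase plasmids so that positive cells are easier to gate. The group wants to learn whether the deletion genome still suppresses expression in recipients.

Recipient fluorescence reflects the supply of replication proteins as well as the genomes delivered. Adding nucleoprotein and polymerase could therefore make an inhibited sample look normal, probably by relieving competition.

I will make untransfected recipients my main measurement and run supplemented ones alongside. Within each, I will divide background-corrected mean fluorescence with the deletion genome by that without, using all live single cells. Fluorescence may be too dim, so first I need the untransfected control to clear background from polymerase-free producers and fade with dilution. If it cannot, I will return to nanoluciferase.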